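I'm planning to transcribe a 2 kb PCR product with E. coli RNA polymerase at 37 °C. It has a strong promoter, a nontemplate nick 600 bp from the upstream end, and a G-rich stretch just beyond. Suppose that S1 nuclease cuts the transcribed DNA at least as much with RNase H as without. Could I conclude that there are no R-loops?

That inference needs the structure to collapse when its RNA goes, yet one of your strands has a free end. An untethered strand can fold up while displaced and stay folded after its place becomes vacant.

This happens on nicked plasmids transcribed by phage polymerase, probably through hairpin pairing. With your enzyme and sequence it is only a suspicion, but you could end up dismissing R-loops because of cuts that they made possible.

The hybrid shields the template, so if the flap stays away, RNase H uncovers a gap and S1 cuts more. To check, choose an S1 dose that barely cuts nicked, untranscribed DNA, and add both enzymes together. Look for a sharp 600 bp band and a downstream smear below 1,400 bp, both weak if you omit the nick, transcription or either enzyme. Test for hybrids separately, by an S9.6 antibody supershift that RNase H should abolish.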